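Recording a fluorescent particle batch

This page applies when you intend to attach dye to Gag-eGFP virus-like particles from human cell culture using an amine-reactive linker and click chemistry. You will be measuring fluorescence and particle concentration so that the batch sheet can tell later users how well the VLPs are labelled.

1. Record bulk dye as an all-particle average, because co-purified vesicles, although outnumbered, take most of it and few VLPs are detectably labelled.
2. Subtract GFP-positive from total particles to count those vesicles.
3. Label mock-transfection vesicles at that concentration alongside the batch. If their dye per vesicle approximates the batch's total dye divided by its vesicle count, vesicles suffice to explain the signal.
4. Image GFP and dye at super-resolution, since bulk readings cannot locate label. Expect little overlap, and enter only the dye-positive fraction of GFP particles under "VLPs labelled".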